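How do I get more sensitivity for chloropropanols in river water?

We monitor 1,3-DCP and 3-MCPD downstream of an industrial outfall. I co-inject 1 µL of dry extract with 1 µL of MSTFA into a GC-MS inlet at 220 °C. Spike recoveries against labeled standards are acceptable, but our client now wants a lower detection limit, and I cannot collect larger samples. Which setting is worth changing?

Most people would turn the inlet up to speed the reaction. Turn it down to about 100 °C instead. MSTFA boils around 130 °C, so extra heat probably just clears it from the liner sooner. Your recoveries would not reveal this, as the labels lose signal too.

Begin with 60 seconds splitless and a 60 °C oven. For comparison, heat standard and MSTFA, 1:1, in an unpierced vial for an hour at 70 °C. Apparent yield is your co-injection area divided by that vial's area, for equal amounts injected. Somewhat under half is normal even at the best fixed temperature.

With a programmable inlet, start at 60 °C, climb at 2 °C/s to 250 °C and stay splitless for 120 seconds. Roughly half to four-fifths is then plausible, with 3-MCPD at the low end.

This has not worked consistently across labs, so run about four replicates at temperatures bracketing 100 °C and pick by your weaker analyte's yield and repeatability. Keep the labeled standards, and check blanks for carryover.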